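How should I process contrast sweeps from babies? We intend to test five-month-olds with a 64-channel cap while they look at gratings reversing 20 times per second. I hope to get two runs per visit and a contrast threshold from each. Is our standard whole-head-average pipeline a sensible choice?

In healthy young adults, an occipital reference beats the whole-head average on z-scores and within-session threshold repeatability. For infants, test it by processing the same recordings twice. After repairing bad channels, run your standard version, then one with the mean of O1, O2, Oz, POz and Iz subtracted from every channel. Keep Oz in, and never average those five outputs, which sum to zero.

Compare z-scores, failed threshold estimates and agreement between runs. If z-scores rise and agreement is no worse, adopt the occipital reference. Otherwise, keep your current pipeline.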